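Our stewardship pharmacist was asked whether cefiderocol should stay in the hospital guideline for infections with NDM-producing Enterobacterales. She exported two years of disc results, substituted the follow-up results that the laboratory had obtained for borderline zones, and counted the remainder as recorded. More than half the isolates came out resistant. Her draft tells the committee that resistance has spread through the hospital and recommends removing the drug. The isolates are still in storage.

Neither conclusion is supported yet, because the smallest zones were never confirmed. In this group, discs can indicate resistance falsely even below the area of technical uncertainty (ATU), sometimes for a majority of such isolates. Her susceptible percentage is only a provisional lower estimate.

She should have every unconfirmed resistant or uncertain isolate retested by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. The laboratory should inoculate 5 × 10⁵ CFU/mL, incubate in air (35 ± 1°C, 18 ± 2 hours), and read the first well with just faint haze or a button under 1 mm. Values up to 2 mg/L are susceptible, subject to current breakpoints.

For each year, she should then add the broth-susceptible isolates to those clearly susceptible by disc, counting each once, and divide by all tested. Only those rates should inform the guideline or a claim of spread.

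Some resistance will probably remain. Evidence on the size of the bias is thin, so she should apply no correction factor. Comparing the two tests by zone band, with reference laboratory checks on some disagreements, will show its local size.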